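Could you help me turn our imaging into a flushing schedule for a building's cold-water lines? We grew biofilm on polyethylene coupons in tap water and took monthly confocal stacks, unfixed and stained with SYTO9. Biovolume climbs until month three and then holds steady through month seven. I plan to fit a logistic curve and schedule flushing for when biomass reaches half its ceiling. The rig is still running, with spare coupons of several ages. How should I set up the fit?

Establish that the ceiling is real before fitting it. Large clusters may stain only at their surface, so biovolume can level off while cells multiply severalfold. Your ceiling would then be too low and your halfway date too early.

1. Open XZ and YZ sections through each month's largest clusters. Look for bright shells around dark cores, which projections conceal.
2. Halve spare coupons of each age and image one half. Sonicate the other for about three minutes in filtered, dechlorinated water, then scrape, rinse, and pool the liquids.
3. Count total and intact cells by flow cytometry, using SYBR Green I without and with propidium iodide. Obtain intracellular ATP by subtracting ATP in a 0.1 µm filtrate from total ATP.
4. Multiply each concentration by pooled volume and divide by sampled area.

If cores are dark and these measures keep climbing, model the counts and treat biovolume as a lower bound. If counts never level off, you cannot yet estimate a ceiling reliably. Do not rescale old stacks by a fixed factor, since cells and matrix can change independently.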